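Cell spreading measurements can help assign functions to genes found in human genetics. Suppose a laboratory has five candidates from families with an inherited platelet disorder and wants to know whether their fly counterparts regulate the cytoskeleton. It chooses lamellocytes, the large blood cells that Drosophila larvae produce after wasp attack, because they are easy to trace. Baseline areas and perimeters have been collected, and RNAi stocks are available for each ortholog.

Each traced outline comes from a cell that differentiated within roughly two days and may still contain protein made by its precursor. A hairpin switched on during differentiation, as with atilla-Gal4 or msnF9-Gal4, can therefore make a relevant ortholog seem dispensable.

Drive the hairpins with Tep4-Gal4 instead. Usually classed as a progenitor driver, it also exceeds atilla-Gal4 in lamellocyte activity. Use two independent lines per ortholog, a luciferase negative control and a positive control against frl, Rac2 or Cdc42. These three give stellate lamellocytes, while the familiar WAVE and Arp2/3 controls leave their appearance unchanged.

Spread cells from infested third instars for an hour on concanavalin A, fix them, and stain for actin and Atilla. Compare area and circularity, defined as 4π × area / perimeter².

The driver's advantage is inferred from reporter expression, so verify each knockdown by immunostaining where possible. Successful depletion clears lamellocytes while sparing neighboring plasmatocytes. Reduced lamellocyte production calls for retesting with a later driver. Any implication for platelets requires separate work in mammalian cells.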